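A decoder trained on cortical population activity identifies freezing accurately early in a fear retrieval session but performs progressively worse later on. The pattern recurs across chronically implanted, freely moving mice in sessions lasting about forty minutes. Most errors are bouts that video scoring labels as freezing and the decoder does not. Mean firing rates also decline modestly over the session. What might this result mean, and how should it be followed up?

The likeliest explanation is that much of the late "freezing" is quiet rest or sleep. Video scoring detects immobility, and over forty minutes fear wanes and mice settle. That would explain both the one-sided errors and the lower firing rates, so the decoder may be right.

Check the existing recordings first, comparing missed late bouts with correctly detected ones. Freezing typically shows a tense posture and, in frontal cortex, a breathing-related rhythm near 4 Hz. A curled posture, large irregular slow waves and spindles indicate sleep. If that is what you find, relabel rest separately and retest, but avoid defining freezing by the cortical rhythm, which would make the test circular. If the headstage is heavy, also look for mice propping it on the floor or wall. That posture can be either rest or freezing, so mark those bouts ambiguous, test with them counted both ways, and lighten or support the load if they are common.

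Recording drift comes next. Plot spike amplitudes over time and repeat the analysis with stable units, or check bleaching if this is imaging. A falling baseline alone can also push output below a fixed threshold. If late bouts remain separable by ROC analysis, recalibration may suffice, though it won't establish that they are fear.

If the signals are stable and the mice alert, the freezing code may really change. Train and test within early and late blocks with matched bout counts. Good decoding within each but poor transfer supports that interpretation.

Next time, add a side camera and neck EMG or respiration, and present a late reminder tone. Restored decoding argues strongly against drift. If you only need retrieval, use sessions of ten to fifteen minutes.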